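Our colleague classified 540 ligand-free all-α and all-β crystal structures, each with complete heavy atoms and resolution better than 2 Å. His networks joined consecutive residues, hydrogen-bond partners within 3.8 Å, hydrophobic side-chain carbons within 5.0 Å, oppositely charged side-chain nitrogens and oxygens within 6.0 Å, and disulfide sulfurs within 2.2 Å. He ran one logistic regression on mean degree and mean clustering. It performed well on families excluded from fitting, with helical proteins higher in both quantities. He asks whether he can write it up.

The analysis can be written up as it stands. These two averages become misleading when edges come from Cα proximity at the customary 7 to 8.5 Å. Helices and sheets then both produce many triangles, and the resulting overlap is easily blamed on the statistics. Such networks need a distance sweep to locate the narrow useful region near 5.5 Å.

His edges, however, represent chain bonds and specific chemical interactions. There is no Cα radius to tighten, and his hydrogen-bond limit lies comfortably within the range where this kind of network distinguishes the classes. The straightforward reading of his result is the right one.

He should finish in the ordinary way:

1. List the five linking rules and their distances, along with the criteria for selecting structures, so that others can rebuild the graphs.
2. Define mean degree as twice the number of edges divided by the number of residues.
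3. Define mean clustering as the residue average of 2t/[d(d−1)], for a residue with d neighbours that share t edges. State how residues with fewer than two neighbours were handled.
4. Give the regression coefficients and decision threshold, and identify which families were used for fitting and which for evaluation.
5. Report the fraction correctly assigned in the excluded families separately for all-α and all-β, and include the scatter plot so that readers can see the borderline cases.

His conclusion should cover the material he examined, namely two structural classes in well-resolved crystals without ligands. It should not promise to identify α+β or α/β proteins, which overlap both groups. Anyone wishing to apply the model to poorer structures would need to check it on labelled examples of that quality. Within his stated scope, nothing needs rebuilding.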